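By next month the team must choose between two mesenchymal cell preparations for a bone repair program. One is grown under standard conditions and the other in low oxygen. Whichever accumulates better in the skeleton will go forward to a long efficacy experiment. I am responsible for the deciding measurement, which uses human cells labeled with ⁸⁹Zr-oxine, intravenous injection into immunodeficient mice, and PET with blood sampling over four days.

Ordinarily I would rank the preparations by knee and spine uptake, but that could reward whichever dies faster. Dead cells give up their zirconium, and it travels through blood into bone. Killed-cell controls can expose this without removing it. What will most improve the ranking is having a chelator present the whole time, so that freed metal is excreted.

1. I will first incubate each labeled preparation in deferoxamine and in buffer, with detergent-lysed cells to show release. Live-cell retention should match, and I will test beyond 30 minutes.
2. Mice will receive deferoxamine at 50 mg/kg intramuscularly, since oral absorption is poor. Deferiprone suits ⁶⁸Ga but is weaker for this isotope.
3. Dosing starts 30 minutes ahead of the cells and repeats three times daily up to the last scan, because leakage continues and bone holds zirconium tightly. I will alternate legs and get the injections approved.
4. Each preparation also gets an unchelated group, and the gap estimates removable background. I expect little separation for about four hours. Bone signal should then climb without the drug and fall after about a day with it. Lung curves should agree, while spleen may read somewhat lower.
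5. Free ⁸⁹Zr, given with and without deferoxamine, will show what background persists. Most should go, but some will remain.
6. I will convert human-specific blood qPCR to %ID/g as 100 × cells per gram ÷ cells injected. The ratio of areas under the count and qPCR curves should approach one. Correlation can hide a large error.
7. At necropsy I will count marrow apart from bone, since real homing should withstand chelation.

My ranking will rest on the chelated animals, although label in engulfed debris means signal does not prove viability. The regimen has limited support, with qPCR validation only in blood, so I will pilot tolerability. I also need to confirm that kidney function is normal and that iron depletion will not disturb homing.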